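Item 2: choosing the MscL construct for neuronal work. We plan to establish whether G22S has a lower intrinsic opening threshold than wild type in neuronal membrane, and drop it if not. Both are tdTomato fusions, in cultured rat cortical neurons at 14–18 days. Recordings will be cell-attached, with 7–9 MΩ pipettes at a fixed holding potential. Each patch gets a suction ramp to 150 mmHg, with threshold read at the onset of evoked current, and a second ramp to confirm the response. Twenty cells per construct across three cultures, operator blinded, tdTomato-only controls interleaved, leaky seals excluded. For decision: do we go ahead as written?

A channel in the patch feels tension in the surrounding lipid, and the pressure gauge reports that only indirectly. As the seal forms, membrane creeps up the glass, bringing cortical cytoskeleton with it. When suction starts, that cortex bears an unknown share of the load, and the remaining tension depends on the curvature of the dome. During the ramp the membrane may peel away from its support, so the second ramp meets a mechanically different patch.

The narrow pipettes make this more serious. Tension is pressure times radius of curvature divided by two, so 150 mmHg gives about 5 to 10 mN/m for radii of 0.5 to 1 µm, even without a cortex. Wild-type MscL needs roughly 10 to 12 mN/m for half activation. Many patches may therefore show only the foot of the activation curve, or respond when the cortex happens to detach. On that foot, the first visible current also comes earlier when more channels are present. A construct that reaches the surface less efficiently could look harder to open despite being more sensitive.

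Blinding prevents biased reading, the tdTomato controls reveal endogenous currents, and excluding leaky seals removes most false onsets. The shared tag makes the fusion itself an unlikely source of difference. None of these separates gating from channel number or mechanical shielding, however, and twenty cells will average out random geometry without removing a systematic difference between constructs. G22S could be dropped for a reason unrelated to its intrinsic threshold.

We should not go ahead as written. Keep the cultures, controls and blinding, but make two changes. Record excised inside-out patches from the neurons, using wider pipettes in which the dome can be imaged and pressure converted to tension, with much of the cortical support removed. Then drive the current to saturation and compare half-activation tensions, which normalizes for channel number. Keep G22S if its midpoint is lower, and drop it if the confidence interval excludes a useful reduction.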